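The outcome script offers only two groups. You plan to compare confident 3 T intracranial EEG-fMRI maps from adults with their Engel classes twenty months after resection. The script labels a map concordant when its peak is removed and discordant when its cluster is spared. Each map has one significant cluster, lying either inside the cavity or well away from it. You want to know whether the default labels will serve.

Start by looking at the number of clusters per map. A single discordant label is misleading when maps have several, because surgery can spare the strongest and still remove a weaker one. Outcomes are then often good, and such maps should be reported as indeterminate, apart from those with nothing resected.

Your maps have one cluster each, so there is no weaker cluster to remove. Sparing that cluster means that no significant activation was resected, and all such maps belong together. None of your clusters straddles the cavity edge, so no category for partial overlap is needed either.

Coregister the cavities, let the script assign its labels, and compare Engel I–II with III–IV using Fisher's exact test. Discordance can be read as a warning of poor outcome. Its predictive value varies from lab to lab, so confirm in your own table, with one count per patient, that enough discordant cases exist and that they do badly before advising any individual.

Keep the default two groups and go ahead with the comparison.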